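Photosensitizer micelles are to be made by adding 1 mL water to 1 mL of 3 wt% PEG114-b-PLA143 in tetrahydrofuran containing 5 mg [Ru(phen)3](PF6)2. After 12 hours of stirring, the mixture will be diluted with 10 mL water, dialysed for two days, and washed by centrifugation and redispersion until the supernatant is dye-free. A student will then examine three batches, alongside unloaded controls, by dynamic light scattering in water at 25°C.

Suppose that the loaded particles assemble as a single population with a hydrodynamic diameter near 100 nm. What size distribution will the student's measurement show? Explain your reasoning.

Let's start with what the instrument times. A 100 nm sphere in water diffuses at roughly 5 µm²/s, giving backscatter fluctuations over a few tenths of a millisecond. We begin with about 27 mg of polymer in 12 mL, so even losing 90% during washing leaves roughly 0.2 mg/mL at that volume, enough to measure.

Could pelleting change the size? We have a roughly 10 kDa PLA block, which is insoluble and essentially glassy once dialysis removes the tetrahydrofuran. Chain escape and hydrolysis are slow compared with a few days of handling, so washing should not dismantle the particles. Meanwhile, the hydrated 5 kDa PEG brush keeps the cores apart in the pellet. A few percent by mass of larger clumps could add an intensity tail, but with these protected surfaces we expect thorough redispersion to reverse most contacts. Lost yield is likelier than a changed diameter.

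Could the dye interfere? It absorbs around 450 nm and emits around 600 nm, and emission would add uncorrelated background. But the usual 633 nm laser lies beyond its appreciable absorption, whereas particles this large scatter strongly. We would need emission comparable to the scattering to degrade the correlation seriously, which is mainly a concern with a blue laser.

So we should see one peak near 100 nm in each loaded batch, with a similar Z-average and fairly low polydispersity. A number-weighted plot will sit somewhat lower than the intensity plot. The unloaded controls should also give one peak, though not necessarily at the same diameter.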